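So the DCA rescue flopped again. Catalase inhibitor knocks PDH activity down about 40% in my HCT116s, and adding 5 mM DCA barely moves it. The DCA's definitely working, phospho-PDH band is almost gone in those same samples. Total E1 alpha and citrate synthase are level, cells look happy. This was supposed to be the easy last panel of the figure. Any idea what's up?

My bet is that peroxide is inhibiting PDH through oxidation of its E2 subunit, DLAT. DCA only relieves inhibition by the kinases, and you've removed that phosphorylation without restoring activity. Level E1 alpha and citrate synthase also argue against losing enzyme or mitochondria, so I wouldn't push the DCA further.

I'd consider these, in order:

1. DLAT is reversibly oxidized at Cys488, Cys586 and Cys618, which can inhibit even dephosphorylated PDH. The evidence is mixed, and lipoyl glutathionylation could look similar, so check in your cells. Split control and treated lysates and incubate with or without 5 mM DTT for 20 to 30 minutes. Desalt or wash it out before any dye-based readout, because DTT reduces the dye. Closing the gap supports thiol oxidation, though it's less likely if your buffers already contain plenty of reductant.

2. E2 or E3 has suffered damage that DTT can't reverse, such as lipid aldehyde adducts on lipoate. Blot a reducing gel for lipoic acid, DLAT and DLD. Less lipoyl signal with steady DLAT points to modified or missing lipoate. If those look normal, measure E3 activity. Here you'd need to prevent the damage to get a rescue.

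3. The inhibitor is acting off target or interfering with the assay. Add it directly to control lysate on the same plate. If activity falls, wash the cells more thoroughly and confirm the phenotype with catalase siRNA, which is also the best fallback if antioxidants don't help.

To check DLAT itself, lyse parallel dishes with N-ethylmaleimide, reduce with DTT and label with PEG-maleimide, removing excess reagent between steps. Treatment should strengthen up to three shifted DLAT bands that are absent without DTT. To establish cause, test whether replacing DLAT with the triple cysteine-to-serine mutant prevents inhibition, relative to its own untreated control.

For the cell rescue, try 2 to 5 mM neutralized N-acetylcysteine, starting one to two hours before the inhibitor and keeping it present, with an antioxidant-only control. I'd choose that over added catalase, which your inhibitor could also block. Keep pyruvate in the medium consistent, since it scavenges peroxide.

You may well have most of your last panel already. Show vehicle, inhibitor, DCA and both, with the phospho blot underneath, and conclude that the inhibition persists despite dephosphorylation. If your antibody only sees Ser293, blot for Ser232 and Ser300 to cover the other sites. A DTT or N-acetylcysteine rescue would then finish the figure.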